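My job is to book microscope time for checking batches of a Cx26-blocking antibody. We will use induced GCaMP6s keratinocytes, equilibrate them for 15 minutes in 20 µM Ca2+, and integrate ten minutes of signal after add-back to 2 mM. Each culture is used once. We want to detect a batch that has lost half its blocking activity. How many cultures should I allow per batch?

Replication depends on the gap between controls relative to their scatter, and this gap is largely made by the cell, downstream of what I am testing. Wherever that holds, a setting that drives the first step harder may shrink the final output, because it also acts on the machinery in between.

For us, stronger Ca2+ deprivation favours open hemichannels but threatens the broad wave that follows the add-back spike. That wave, perhaps an intracellular amplifier, carries most of the area. Without it I could book many extra sessions and still struggle to tell weak batches from good ones.

The starting concentration has to be settled first. A 20 µM preincubation can erase the wave that 60 µM preserves, though this rests on one keratinocyte line. I will pilot both, with and without saturating reference antibody, expecting to adopt 60 µM. Unblocked cultures must show the early spike and a second peak at 2–3 minutes. I will calculate the number of cultures from the separation and scatter under the condition that keeps that wave.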